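Calibrated filaments measure how hard a rat's skin must be pressed before the animal withdraws. A set ending at 15 g serves for paws, but the chin of a feeding rat often needs more. Tested with the paw set, a chin that feels perfectly well can seem numb.

In general, a test scaled to a responsive target can report "less" as "none".

**Exercise**

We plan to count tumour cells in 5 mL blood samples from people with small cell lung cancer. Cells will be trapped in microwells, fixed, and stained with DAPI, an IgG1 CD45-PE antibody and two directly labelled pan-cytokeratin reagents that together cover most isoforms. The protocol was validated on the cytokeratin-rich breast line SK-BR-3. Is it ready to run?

**Solution**

No. The test was proved on an easy target, and harder ones may never cross its threshold. SK-BR-3 corresponds to the paw, the stain to the filament set, and the lung cells, which can be low in cytokeratin, to the chin. About nine in ten weakly expressing cells can go unseen, so patients could wrongly appear clear. Unlike the filament tester, we must strengthen the readout, since there is no stimulus to increase.

Covering many isoforms does not ensure brightness. Apply unlabelled mouse IgG1 primaries CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes. Wash three times, then add Alexa Fluor 488 anti-IgG1 at 10 µg/mL for 20 minutes, so that several fluorescent antibodies bind each primary. Replace the CD45 antibody with IgG2a clone 5B1, or the secondary will light up leukocytes too. Finally, revalidate by spiking a dim lung line.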